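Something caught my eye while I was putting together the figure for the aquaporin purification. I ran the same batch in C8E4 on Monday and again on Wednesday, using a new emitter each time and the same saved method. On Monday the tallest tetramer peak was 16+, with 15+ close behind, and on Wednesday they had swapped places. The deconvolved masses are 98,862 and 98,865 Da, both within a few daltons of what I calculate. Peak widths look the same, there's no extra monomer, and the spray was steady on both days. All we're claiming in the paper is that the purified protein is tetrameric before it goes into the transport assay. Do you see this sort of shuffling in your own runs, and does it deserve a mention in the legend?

Nothing is wrong, and it doesn't need a mention in the legend. Two neighbouring charge states of similar height swapping places is routine in native MS. Each emitter has a slightly different opening and position, which nudges the charge distribution even with the same saved method. With 15+ and 16+ nearly level, a tiny shift is enough to change which is tallest.

Your claim rests on the mass, and the two measurements agree with each other to about 30 ppm and match the calculated tetramer. The unchanged peak widths and lack of extra monomer support that.

Use whichever spectrum is cleaner, label the main charge states, and give the measured and calculated masses. The legend could read, "Native mass spectrum of purified aquaporin released from C8E4 micelles, showing a tetramer of 98,862 Da," if you use Monday's. If you mention the repeat, describe it as two measurements of one preparation. There's no need to run it again before the transport assay.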